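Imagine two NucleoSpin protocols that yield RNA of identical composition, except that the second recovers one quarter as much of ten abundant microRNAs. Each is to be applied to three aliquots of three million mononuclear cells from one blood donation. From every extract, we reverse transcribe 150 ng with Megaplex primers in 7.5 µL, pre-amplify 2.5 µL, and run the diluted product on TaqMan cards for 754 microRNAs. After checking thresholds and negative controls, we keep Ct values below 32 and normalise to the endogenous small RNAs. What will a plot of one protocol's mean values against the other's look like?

A fourfold loss should delay detection by two cycles. For the plot to miss it despite clean controls, some step would have to erase that difference. Loading equal RNA masses could do so if the ten microRNAs made up most of the mass, but cellular RNA is overwhelmingly ribosomal and transfer RNA. The endogenous small RNA references are also recovered equally, so normalisation preserves the loss.

Pre-amplification could compress differences if abundant targets reached a plateau, which negative controls would not reveal. However, about 50 ng of RNA equivalent through the usual twelve cycles is ordinary input, making substantial compression unlikely.

False differences could instead arise from sampling scarce templates before pre-amplification. The Ct cutoff and averaging limit this, although occasional sizeable deviations will remain near Ct 32. These lie far from the abundant targets.

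The plot should therefore show most detected microRNAs along the identity line, tightly at high abundance and fanning out towards the detection limit. The ten affected microRNAs should stand apart at the abundant end, on a parallel line about two normalised cycles higher for the second protocol, equivalent to one quarter the expression. Overall correlation will remain high despite their loss.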